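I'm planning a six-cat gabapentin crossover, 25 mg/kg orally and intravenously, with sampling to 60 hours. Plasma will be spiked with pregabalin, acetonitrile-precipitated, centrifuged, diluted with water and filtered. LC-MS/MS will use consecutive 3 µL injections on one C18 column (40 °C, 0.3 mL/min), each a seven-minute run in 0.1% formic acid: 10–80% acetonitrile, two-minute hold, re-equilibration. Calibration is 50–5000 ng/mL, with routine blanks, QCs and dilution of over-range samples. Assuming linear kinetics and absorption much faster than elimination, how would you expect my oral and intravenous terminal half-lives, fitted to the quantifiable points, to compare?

Protein precipitation with reversed-phase LC-MS/MS is a standard approach for gabapentin in human plasma. It relies on low protein binding, solubility in aqueous acetonitrile and an internal standard that tracks the analyte. These conditions also hold in feline plasma, since gabapentin and pregabalin remain small, polar, largely unbound zwitterions.

Precipitation does leave phospholipids in the extract, and a hold at 80% acetonitrile may not clear them, so they could emerge in later injections and suppress ionisation. To alter a half-life, however, that suppression must change the gabapentin-to-pregabalin ratio progressively along a profile. Across five half-lives, a 10% slope error requires roughly a 1.4-fold drift in that ratio. Both compounds elute early and close together, while retained lipids emerge mainly at high organic content. Such a drift is unlikely and would show in the QCs.

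Carryover could also flatten the tail, particularly after concentrated intravenous samples. It would need to contribute an appreciable fraction of 50 ng/mL, which the blanks would reveal. With a rough starting concentration of 30–40 µg/mL and a half-life of three to four hours, concentrations should reach the quantification limit at around 28–40 hours. The latest samples will probably drop out, leaving an ample range for fitting.

The oral and intravenous terminal half-lives should therefore be approximately equal within each cat. With absorption much faster than elimination, both slopes reflect the same disposition, provided the fits start after absorption and distribution. Incomplete oral bioavailability lowers the curve without changing its terminal slope.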